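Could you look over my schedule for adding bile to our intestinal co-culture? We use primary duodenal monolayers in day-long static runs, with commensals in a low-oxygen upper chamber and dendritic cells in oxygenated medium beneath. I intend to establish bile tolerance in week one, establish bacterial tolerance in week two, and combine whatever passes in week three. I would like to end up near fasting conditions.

Start with week three. Fasting bile and commensals can each ruin a hypoxic monolayer yet spare it together, so your first two weeks could eliminate the right condition.

Under final oxygen conditions, with dendritic cells, test 0, 2, 4 and 8 mM bile salts (4:1 with phosphatidylcholine), with and without bacteria. Measure cell death and Lucifer Yellow leakage. Select the dose nearest 4 mM whose combined wells match hypoxic blanks within replicate variation. Give the single-component wells no veto. The supporting evidence is sparse, so repeat this for each donor and consortium.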